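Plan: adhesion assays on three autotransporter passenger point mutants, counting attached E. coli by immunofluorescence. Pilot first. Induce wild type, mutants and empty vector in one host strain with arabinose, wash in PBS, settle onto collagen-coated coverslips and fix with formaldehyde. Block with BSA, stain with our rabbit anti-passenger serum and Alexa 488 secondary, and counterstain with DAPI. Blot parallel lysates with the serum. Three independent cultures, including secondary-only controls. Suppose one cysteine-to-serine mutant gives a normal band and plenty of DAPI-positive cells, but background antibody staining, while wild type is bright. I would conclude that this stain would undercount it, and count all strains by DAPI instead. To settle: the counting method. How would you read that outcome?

The mutant passenger meets the serum in two different states. On the coverslip, it must have crossed the outer membrane, stayed attached and retained recognizable epitopes through fixation. On the blot, it has been released from the cell and denatured. Losing a cysteine could disturb folding or export, leaving a normal band but little for antibodies to recognize on intact bacteria. The pilot cannot distinguish altered surface epitopes from failed display.

That distinction will matter when explaining any adhesion defect, but it does not affect the choice of counting method. In either case, bacteria are present and the antibody misses them. Poor induction is an unlikely explanation given the normal band, and bright wild type shows that the staining reagents work. Loss of the mutant during washing cannot explain the result either, since plenty of DAPI-positive cells remain after the same handling.

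The remaining question is whether DAPI introduces its own strain bias. It enters formaldehyde-fixed E. coli and binds DNA regardless of passenger folding or location, so it also detects the empty-vector cells that the serum should miss. It stains dead cells too, but the endpoint is attachment, and nothing described suggests substantial lysis. Collagen-coated glass contains no host nuclei to obscure bacteria, and stray DNA rarely resembles compact bacterial nucleoids. Autotransporter-driven clumping could complicate counting, but it would affect antibody images as well. Cells that merely settle and stick nonspecifically are accounted for by the empty-vector baseline.

The proposed reading is very likely correct: antibody staining would risk badly undercounting this mutant and making a detection failure look like an adhesion defect. Go ahead as planned and count every strain by DAPI.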